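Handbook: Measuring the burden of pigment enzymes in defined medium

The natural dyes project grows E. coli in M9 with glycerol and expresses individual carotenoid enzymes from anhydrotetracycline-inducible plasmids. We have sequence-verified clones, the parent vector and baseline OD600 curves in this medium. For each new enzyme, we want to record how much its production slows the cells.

1. Settle the induction time using the empty vector first. Inducer added at inoculation can slow vector-bearing cells while sparing plasmid-free ones, which can either mimic or mask an enzyme's burden.
2. Give separate vector cultures 0.2 µg/mL anhydrotetracycline at OD600 0.1, 0.25 and 0.5, each beside a solvent partner. Induction at 0.5 has some support in LB, but M9 needs its own check.
3. Adopt the earliest density that leaves growth unchanged, because more remaining doublings make mild burdens easier to see. If none qualifies, go later or reduce the dose, and confirm enzyme production.
4. Grow three independent cultures each of the clone and vector to that density, then divide them between inducer and solvent. Splitting gives both treatments the same history.
5. At an endpoint fixed beforehand, count doublings as log2(final OD / OD at induction). This remains usable after exponential growth ends.
6. Subtract solvent doublings from induced doublings, and record how far the clone falls below the vector. That gap estimates the enzyme's own burden.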